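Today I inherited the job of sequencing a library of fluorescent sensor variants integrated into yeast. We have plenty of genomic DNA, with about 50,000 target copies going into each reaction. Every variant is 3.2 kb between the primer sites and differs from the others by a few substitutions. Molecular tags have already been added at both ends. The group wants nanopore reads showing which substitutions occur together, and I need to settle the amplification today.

Does this need anything beyond routine PCR? I would think harder if I had a few dozen templates scattered between 0.7 and 10 kb. They would need heavy amplification, and I might be tempted to separate sizes for fear of losing the long ones. In that case I would first try four rounds of ten cycles, purifying between rounds and passing a third into new mix.

But my variants are all 3.2 kb. None has a length advantage, and there are no size classes to preserve. Repeated cleanups would mostly add handling.

I'll use one ordinary reaction with universal primers and a proofreading polymerase, following the supplier's extension time. A pilot sampled every few cycles will tell me the lowest cycle number that gives enough DNA. Then I'll confirm a single band, clean it with beads and prepare the library. At this length, 100 ng is about 47 fmol.

After sequencing, I'll group reads by tag pair, reject chimeric pairings and read the linked substitutions from each consensus.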